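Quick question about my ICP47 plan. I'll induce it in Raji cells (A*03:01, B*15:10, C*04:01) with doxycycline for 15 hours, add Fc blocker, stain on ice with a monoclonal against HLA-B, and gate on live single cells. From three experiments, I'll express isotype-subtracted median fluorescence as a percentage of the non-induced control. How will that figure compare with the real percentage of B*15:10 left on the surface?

It should be a good match, probably within several percentage points of the real figure. With antibody at saturation and the detector in its linear range, isotype-subtracted fluorescence scales with the number of surface molecules, and dividing by the non-induced value gives the fraction remaining.

I do wonder whether the antibody also sees some HLA-C, since HLA-B reagents can cross-react with it. To matter, though, HLA-C would have to supply a large share of the signal and respond quite differently to ICP47. It is usually several times to tenfold less abundant than HLA-B, and it also relies on TAP for peptides. As a rough check, suppose it supplied a tenth of the starting signal and didn't fall at all. A true 50% would then read as 55%, and any fall in HLA-C would narrow that gap. That wouldn't change your interpretation.

B*15:10 is the only HLA-B allele in these cells, so you aren't averaging two B alleles. Fc blocking and isotype subtraction deal with background, the live gate removes sticky dead cells, and staining on ice limits internalisation. Some molecules made before induction will still be there at 15 hours, but they really are on the surface and belong in the count.

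You can report the figure as the percentage of surface B*15:10 remaining at 15 hours, with the spread from your three experiments.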